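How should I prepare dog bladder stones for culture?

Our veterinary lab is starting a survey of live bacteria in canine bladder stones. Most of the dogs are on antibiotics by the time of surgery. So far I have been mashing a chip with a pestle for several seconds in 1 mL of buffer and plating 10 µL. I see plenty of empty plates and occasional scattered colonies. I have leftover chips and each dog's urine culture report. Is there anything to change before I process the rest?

I would switch to a short bead-beating run. You plate a hundredth of the suspension, so one colony means 100 CFU/mL, and your scattered colonies are already close to that floor. Bacteria still buried in grit probably never reach the agar, so a modest drop in release can erase a positive altogether. With human kidney stones, expect quick hand grinding to miss very roughly a quarter of positives. One brief beating seems to gain more through release than it costs in dead cells.

That estimate has limited support, and longer grinding might do better, so check it on your dogs' stones:

1. Split each stone into two portions of matching weight, and randomly assign one to your pestle and one to beating. Use 1 mL of sterile buffer for each.

2. Put the portion for beating in a reinforced tube with metal beads. Start with a single 15-second run at about 8,000 rpm. Machines differ, so use leftover chips to find the shortest run that gives a slurry.

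3. Carry a buffer-only blank through each procedure.

4. Plate 10 µL from every tube on blood agar and another 10 µL on MacConkey agar. Incubate for 48–72 hours at 37°C in 5% carbon dioxide.

5. Identify all growth, however scant, and multiply colonies by 100 to get CFU/mL.

6. Among n stones, count those positive only by beating (b) and only by grinding (c). The gain is (b − c)/n. Apply the exact McNemar test, whose two-sided P value is 2 × 0.5^b when c is zero. Overall agreement can look excellent even when every miss falls on one side.

7. Check whether the heavier portion explains any disagreements. A species also found in that dog's urine supports real recovery, whereas growth shared with a blank or an unmatched environmental species suggests contamination.

Heavily colonized stones will usually grow either way, and these plates will still miss anaerobes and some fastidious bacteria.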